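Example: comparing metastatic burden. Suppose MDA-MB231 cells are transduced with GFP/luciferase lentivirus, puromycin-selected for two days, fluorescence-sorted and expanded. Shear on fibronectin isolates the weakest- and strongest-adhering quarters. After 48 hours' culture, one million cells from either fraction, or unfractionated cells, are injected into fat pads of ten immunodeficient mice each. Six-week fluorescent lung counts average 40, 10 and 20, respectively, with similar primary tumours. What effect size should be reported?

Report a fourfold higher mean lung count for weakly adherent cells than for strongly adherent cells, 40 versus 10. Relative to unfractionated cells, the weak fraction gives twice the burden and the strong fraction gives half.

Could introducing and selecting for the labels have altered adhesion enough to distort this comparison? Transduction, puromycin selection and fluorescence sorting all took place in one common population before the shear separation. All three groups therefore share that history, and the fractions were defined by how the cells adhered once already labelled. Any general effect of labelling might shift the baseline, but to create this difference it would have to act unequally on the fractions, and nothing here suggests that. Nor has it erased the difference, since the counts are well separated, with unfractionated cells falling between the extremes as expected.

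The similar primary tumours also matter, because they mean the extra lung lesions are not simply the product of larger tumours shedding more cells.

Treat each mouse as the experimental unit, with ten per group, and show the individual counts. Give each ratio a 95% confidence interval, for example from a negative binomial model; the means alone cannot supply that interval or a P value. The result can be stated as follows: at six weeks, the weakest-adhering quarter produced four times as many lung metastases as the strongest-adhering quarter, with comparable primary tumour growth.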